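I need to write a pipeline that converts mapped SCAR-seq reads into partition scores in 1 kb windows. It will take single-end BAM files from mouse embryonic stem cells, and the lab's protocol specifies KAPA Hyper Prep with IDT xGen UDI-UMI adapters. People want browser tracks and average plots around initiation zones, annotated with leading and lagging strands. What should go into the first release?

Above all, I need a test on a real library whose bias is known. With our kit, adapters and read mode, SCAR-seq appears to deliver reads complementary to the nascent strand. Flawless code for the standard formula could then label every plot backwards. The adapters may be responsible, although the sign could also come from which read is counted, which strand is recovered or how strands are labelled, so the test must cover both bench and software.

1. I'll ask for an H4K20me2 library from MCM2-2A mouse embryonic stem cells, made by our own protocol. Those parental histones strongly prefer the leading strand. A downloaded dataset prepared differently would not test our workflow.

2. In each 1 kb window with coverage, I'll define F and R strictly as the signals mapping to the forward and reverse genomic strands, and compute (F − R)/(F + R).

3. I'll run the control with no sign adjustment and average it across initiation zones. The target is a trough to the left and a peak to the right. Tests for replicate agreement or opposite parental and new histone biases can't substitute, because they pass under either sign.

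4. If the trough and peak are exchanged, as I should plan for, I'll first try multiplying the score by −1 and rerun the test. The output is then (R − F)/(R + F). If they are already in place, I'll leave the score alone, since a needless flip would create the error.

5. I'll allow that multiplication in exactly one function, and check that counting and plotting add no second reversal to cancel it.

6. I'll store the setting per workflow, so that it reaches only libraries prepared and processed like the control. New adapters, another kit or paired-end reads will require a fresh control.

The release will print "leading" and "lagging" only for workflows whose control has passed.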